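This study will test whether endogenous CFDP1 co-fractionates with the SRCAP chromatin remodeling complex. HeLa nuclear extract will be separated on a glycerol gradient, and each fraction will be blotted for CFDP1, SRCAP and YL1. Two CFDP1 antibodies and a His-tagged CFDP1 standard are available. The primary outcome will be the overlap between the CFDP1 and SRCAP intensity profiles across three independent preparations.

The CFDP1 band will be assigned before any profile is drawn. Agreement between two antibodies near the tagged standard will not suffice, because the shared signal around 50 kDa is probably off-target, and following it could map an unrelated protein across the gradient. The expected band lies around 45 kDa. Since that expectation derives from unquantified blots of a lone mouse knockdown line, it will be tested in HeLa cells.

1. CFDP1 will be knocked down, and depletion will be verified by RT-qPCR.
2. Equal loads of control and knockdown extract will be probed with antibodies against unrelated regions, with an additional antibody obtained if necessary.
3. Loading will be assessed by total protein staining, since knockdown can alter housekeeping transcripts.
4. Untagged recombinant CFDP1 will serve as the position reference.
5. Each candidate, strong or faint, will be scored separately.

Only a band that weakens with every antibody will enter the overlap analysis. Bands that persist while it falls will be excluded. If no band qualifies, co-fractionation will be reported as undetermined.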